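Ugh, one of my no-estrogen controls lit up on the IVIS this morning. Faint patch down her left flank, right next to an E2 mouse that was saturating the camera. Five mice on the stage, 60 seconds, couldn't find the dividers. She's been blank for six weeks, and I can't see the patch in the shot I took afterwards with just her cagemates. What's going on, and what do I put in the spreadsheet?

That's almost certainly light from the saturated E2 mouse reflecting off your control's fur. The patch faced the bright neighbor, there was no divider, and it disappeared when the neighbor did.

For the spreadsheet:

- Enter her measured flux from the second image using your usual ROI, rather than zero, and score her as having no detectable signal if it's within background.
- Add a note such as "First image excluded, probable spillover from saturated neighbor, no dividers; absent on repeat," with both file names and times after luciferin.
- Flag the E2 mouse's value too, because saturation underestimates her signal. Use an unsaturated exposure if you have one, and check anyone on her other side.

The one catch is timing. If the repeat was more than about 30 minutes after luciferin, or at less sensitive settings, a faint real signal could have been missed. In that case, image her alone tomorrow with fresh luciferin, left flank up, for one to three minutes. A real lesion will return in the same spot. Otherwise, her next scheduled scan is enough.

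Next time, image the controls separately and use auto exposure or a few seconds for the E2 mice. Folded matte black card makes a good stand-in divider.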